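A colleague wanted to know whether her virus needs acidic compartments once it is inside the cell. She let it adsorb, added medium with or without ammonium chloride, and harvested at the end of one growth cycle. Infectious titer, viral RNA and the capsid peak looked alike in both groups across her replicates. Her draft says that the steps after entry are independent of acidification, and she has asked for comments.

The draft can claim only that yield was unchanged under this schedule. A dose that seems harmless when present throughout can sharply reduce titer, RNA and capsids when first added during exponential growth. Her replicates and readouts all share one schedule, so their agreement cannot exclude this. She should measure a single-cycle growth curve, then start the drug in separate cultures after adsorption, before the rise, midway, at its end and on the plateau, harvesting together with matched controls. Independence requires that every addition do nothing despite verified neutralization.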